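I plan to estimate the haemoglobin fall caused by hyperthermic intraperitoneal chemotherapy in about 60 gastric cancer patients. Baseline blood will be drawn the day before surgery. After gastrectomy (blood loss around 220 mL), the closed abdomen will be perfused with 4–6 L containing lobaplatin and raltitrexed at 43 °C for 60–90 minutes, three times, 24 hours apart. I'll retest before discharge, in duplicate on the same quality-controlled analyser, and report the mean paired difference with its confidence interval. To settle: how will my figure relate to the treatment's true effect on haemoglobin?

Let's draw the timeline and mark what lies between our two samples. We have a gastrectomy, several days of intravenous fluids and blood tests, three perfusions, and some recovery. Pairing cancels each patient's starting level, and using one analyser cancels a constant measurement bias. The operation doesn't cancel, because everyone has it after the first sample and before the second.

How big is that contribution? If we take a blood volume of 4.5 L and haemoglobin of 125 g/L, losing 220 mL removes about 5%, or roughly 6 g/L once volume is restored. Recorded loss tends to miss blood in the specimen, tissues and drains, and we have repeated sampling too. Inflammation restricts iron supply, so little is replaced before discharge. Then we add dilution, where a retained 300 mL of plasma lowers the reading by roughly another 8 g/L, although that fades with time. A fall of roughly 10–20 g/L would be unsurprising without any HIPEC.

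Now let's put the drugs beside that. Red cells live about 120 days, so even complete marrow arrest costs only around 1 g/L daily, and partial suppression costs less. HIPEC could add oozing or fluid shifts, but surgery could easily match or exceed its early effect. Discharge may also precede the drug-related nadir, and any transfusion would mask some of the fall.

So our figure will estimate the combined perioperative change, and will most likely overstate HIPEC's effect by discharge, possibly severalfold. The confidence interval won't account for that bias. To isolate HIPEC, we need comparable gastrectomy patients without it, ideally randomised, sampled on the same postoperative days and again at two to four weeks, accounting for baseline, blood loss and transfusion. A sample just before the first perfusion helps but cannot replace those controls. Without them, we should report the fall after gastrectomy plus HIPEC.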